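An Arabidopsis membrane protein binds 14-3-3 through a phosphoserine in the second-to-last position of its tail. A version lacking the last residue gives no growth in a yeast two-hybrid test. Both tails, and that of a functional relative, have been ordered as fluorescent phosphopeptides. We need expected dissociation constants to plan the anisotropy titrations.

Start from what produces each signal. In yeast, a tail must first be phosphorylated and then bound. If a fraction f carries phosphate and 14-3-3 is in excess at concentration P, then

occupancy ≈ f × P/(Kd + P).

When P is well below Kd, this becomes f × P/Kd. The last residue serves both the kinase and 14-3-3, so losing it can change both terms. A threefold fall in f and a tenfold rise in Kd would cut occupancy thirtyfold, which could stop growth.

Synthesis sets f to one, leaving only the affinity defect. Therefore predict the truncated peptide's Kd as roughly 3 to 25 times its own parent's. It may still bind more tightly than the functional relative, since related tails can differ a hundredfold.

That multiplier rests on very few tails, so check it for this plant protein. Titrate 10 nM peptide with 1 nM to 100 µM protein, include an unphosphorylated control, and fit signal = baseline + amplitude × P/(Kd + P). Obtain f independently from phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.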